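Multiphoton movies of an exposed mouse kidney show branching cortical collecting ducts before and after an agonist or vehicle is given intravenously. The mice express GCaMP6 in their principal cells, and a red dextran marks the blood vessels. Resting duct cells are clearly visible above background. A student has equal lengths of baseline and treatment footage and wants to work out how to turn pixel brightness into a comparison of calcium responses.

A cell's fluorescence reports calcium only in proportion to the indicator it contains. Write F = B + N × g(Ca), where B is background, N is indicator amount and g is brightness per molecule. When N approaches zero, F stays flat regardless of calcium. That happens in collecting ducts after subcapsular Rhod-2 AM, which is why that dye requires micropuncture. These cells make their own GCaMP6, so no delivery is needed. Normalise as usual: (F − B)/(F₀ − B) = g(Ca)/g(resting Ca), with N cancelling. Take F₀ between spontaneous peaks and compare changes against vehicle.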